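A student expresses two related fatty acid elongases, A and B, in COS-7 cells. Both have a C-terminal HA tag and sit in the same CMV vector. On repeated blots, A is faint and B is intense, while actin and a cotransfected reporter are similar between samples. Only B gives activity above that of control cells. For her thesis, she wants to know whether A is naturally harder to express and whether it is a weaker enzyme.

**Question 1. What can she conclude from these blots?**

She can conclude only that A accumulates less than B from this vector in COS-7 cells. A vector's influence is not necessarily equal for two coding sequences, even related ones, and a striking difference can disappear in another backbone. Actin checks loading, the reporter checks delivery, and repetition checks consistency. None tests whether the vector disadvantages A. If she stops here, she should name the plasmid and say that the result may be construct dependent and does not demonstrate an inherent difference.

**Question 2. Which experiment should come next, and how is it interpreted?**

Before investigating stability or translation, she should place both coding sequences in a second vector whose 5′ untranslated region differs, checking the stretch from promoter to start codon. Tags and Kozak sequences must stay the same. She then tests the four combinations together, with two or more plasmid preparations apiece, and uses a lysate dilution series to verify that all bands can be quantified.

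For each vector, she computes R = (A's HA signal / actin) / (B's HA signal / actin) and compares the ratios over independent experiments. A changed R means that relative expression depends on the vector. An R near one means that A cannot be called inherently hard to express. A persistently low R makes an intrinsic cause more credible and justifies measuring mRNA and turnover. She needs this direct test because there is little evidence on how often such vector effects occur or what causes them.

**Question 3. How can she compare the enzymes' activities fairly?**

She should first obtain similar measured amounts of A and B, using different vectors if necessary. She then subtracts control-cell background and confirms that a normally expressed, catalytically dead mutant adds no activity. A may become detectably active yet remain much weaker than B. Matching abundance lets her distinguish low activity from a shortage of enzyme.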